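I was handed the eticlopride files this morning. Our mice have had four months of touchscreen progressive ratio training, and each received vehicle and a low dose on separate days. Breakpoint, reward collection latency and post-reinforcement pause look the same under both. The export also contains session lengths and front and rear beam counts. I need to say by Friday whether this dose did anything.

I can't call it inactive yet. All three measures reflect practised, cued behaviour, which can survive dopamine blockade that already reduces spontaneous movement. Even collecting the reward is rehearsed. My separate prediction for activity is therefore a fall, perhaps by a quarter, though the evidence for this pattern is thin. I'll divide each beam's count by session minutes, since mice quit at different times, and compare drug with vehicle within each mouse, keeping front and rear apart. If rates drop, I'll report an active dose that reduced movement while sparing performance.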